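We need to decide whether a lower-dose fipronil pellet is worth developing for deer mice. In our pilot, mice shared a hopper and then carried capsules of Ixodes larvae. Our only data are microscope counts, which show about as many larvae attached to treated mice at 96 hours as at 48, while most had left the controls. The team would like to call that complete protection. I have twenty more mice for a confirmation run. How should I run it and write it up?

Base the confirmation on fully fed larvae caught beneath each mouse, and drop the claim of complete protection. For the pilot, write: "There was no net detachment from treated mice, and completed feeding was not measured."

An unchanged count is compatible with ticks feeding and escaping. Killed larvae stay fixed to the skin, many living ones escape notice, and those that attach or come into view late replace those that have gone. The resulting error favors your pellet. Its size is too poorly established to correct the pilot, although recording both measures next time will show how far they differ in your hands.

Assign ten mice to pellets and ten to a concurrent control group, and give each 40 larvae. House them individually in wire cages above trays of water. Beginning on infestation day, search the trays morning and evening through day 4, and carry on if any live larvae are still feeding. Tally replete and flat larvae separately for each animal.

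Before calculating, make sure that all controls produced replete larvae. Also work out what share of the applied larvae you can account for in each group, because losing more from one can skew the comparison.

Percent efficacy is 100 × (C − T) / C, where C is the average replete yield of a control mouse and T is that of a treated mouse. Keep the fed larvae in vials labeled by host for about eight weeks, then apply the same formula to the nymphs that emerge.

Your sample size is ten mice per group. State how many released any replete larvae, since a single mouse that seldom visited the hopper could account for them all. Assay fipronil sulfone in every treated mouse's plasma and plot it against replete yield to see what concentration protects. Even an excellent capsule result will still need confirmation outdoors.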